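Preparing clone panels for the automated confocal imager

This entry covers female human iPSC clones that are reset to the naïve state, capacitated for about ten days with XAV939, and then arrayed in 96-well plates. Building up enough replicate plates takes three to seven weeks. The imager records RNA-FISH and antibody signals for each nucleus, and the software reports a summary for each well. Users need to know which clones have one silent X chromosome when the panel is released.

1. Freeze each clone and image a baseline plate when capacitation ends, so that you have a fallback and a reference.
2. **Grow the panel in E8**, on Geltrex in 5% oxygen. This choice matters most. Continuing Wnt inhibition with XAF (XAV939, Activin A and FGF2) seems cautious, but silencing erodes faster there, and XIST can vanish within about seven weeks.
3. Image XIST, XACT and H3K27me3 again at three weeks and at release, because E8 only slows erosion and cannot reverse it.
4. Set the classifier to call an inactive X wherever an XIST cloud overlaps an H3K27me3 domain. Call erosion when both are missing and XACT is biallelic. Filtering on two XACT spots alone discards good cells, since a newly silenced X can still express XACT.
5. Release plates early, and rethaw clones whose eroded fraction keeps climbing. Exclude projects needing intact imprints, which resetting mostly erases.

Support for the medium choice is limited to one line. Check yours by splitting a capacitated clone between both media and following the eroded fractions.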